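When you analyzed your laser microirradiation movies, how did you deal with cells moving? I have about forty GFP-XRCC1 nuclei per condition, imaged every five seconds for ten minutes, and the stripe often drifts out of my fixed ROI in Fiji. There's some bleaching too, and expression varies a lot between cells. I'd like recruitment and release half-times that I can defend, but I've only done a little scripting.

I'd register each nucleus first, then use fixed ROIs. Crop each cell and run StackReg in Rigid Body mode, checking the result by eye. Fiji's Macro Recorder gives you most of a batch script, and TrackMate can follow stripes that still wander.

Measure the stripe, whole nucleus and extracellular background. Subtract background, divide stripe by nucleus in every frame, then normalize to the pre-irradiation ratio. That corrects bleaching and brightness, but exclude very bright cells by a preset cutoff, since overexpression alters kinetics.

For each cell, interpolate the time to half-maximal rise and the time from peak to half decline. If cells haven't fallen halfway, report the fraction remaining at ten minutes. XRCC1 arrives within seconds, so recruitment may need faster imaging. Run statistics on medians from independent experiments.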